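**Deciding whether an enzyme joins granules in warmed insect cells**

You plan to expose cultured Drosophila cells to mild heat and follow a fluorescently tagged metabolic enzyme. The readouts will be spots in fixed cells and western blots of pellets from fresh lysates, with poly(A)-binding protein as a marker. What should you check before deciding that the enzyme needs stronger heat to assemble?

**Watch for:** Fixed cells show spots, but only the marker is enriched in the pellet. In budding yeast at 37°C, Tpk3-GFP gives this pattern and becomes enriched when crosslinked before lysis. The marker therefore cannot vouch for another protein.

**Possible causes:** The assemblies may break during fractionation, or fixation may produce them.

**Action:** The remedy is established for that yeast protein, so treat it as a test in fly cells.

1. Split heated and control cultures, leaving half unfixed. Use those halves for any activity assays.
2. Give the other halves 1% formaldehyde for 1 hour in ice water. Quench with 0.1 M glycine, wash and lyse.
3. Clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C.
4. Compare pellet-to-supernatant ratios, checking that a cytosolic control stays soluble. Keep the native method if it detects enrichment, and otherwise report both.
5. Image both cultures live at their treatment temperatures, then fix and reimage identically.

**Decision:** Withhold the recruitment claim if spots appear only after fixation. Report recruitment if mild heat induces them in living cells.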